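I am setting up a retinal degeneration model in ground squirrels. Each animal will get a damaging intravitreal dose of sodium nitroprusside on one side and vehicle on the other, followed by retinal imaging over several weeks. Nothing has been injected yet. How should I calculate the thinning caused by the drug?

Nitroprusside can injure the vehicle-injected eye too, so comparing sides may shrink or erase its effect. Randomize separate animals to vehicle in both eyes, and image every eye before dosing. From day 14, calculate each eye's loss as 1 − follow-up thickness/baseline thickness. The drug effect is mean loss in nitroprusside eyes minus mean loss in the vehicle-only animals, counting each animal once. Evidence for this injury is limited, so check it yourself: compare the treated animals' opposite eyes with those same controls, and report how many show damage.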